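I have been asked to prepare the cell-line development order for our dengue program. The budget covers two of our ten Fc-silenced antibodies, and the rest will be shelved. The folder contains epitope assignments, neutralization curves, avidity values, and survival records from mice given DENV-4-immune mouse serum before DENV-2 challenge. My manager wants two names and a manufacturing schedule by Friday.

Ordering the two best survivors now could commit our budget while shelving a better drug for people. Every survival record reflects competition with mouse antibodies, and a candidate that fails there can protect against human serum. Neutralization and avidity cannot repair the ranking, because they compare poorly across epitopes. I need to put the following work ahead of manufacturing.

1. I will request convalescent sera from at least two people with primary infections other than DENV-2, keeping the donors separate.

2. I will titrate each on FcγRIIA-bearing K562 cells to locate peak enhancement.

3. Using that dilution, I will incubate serum with virus for 30–45 minutes, then add each candidate for a similar time in a twofold series starting at 2,000 ng/mL. Cells go in last, with flow cytometry at 48 hours.

4. I will divide the percentage infected with candidate plus serum by the percentage with serum alone. A ratio under about 0.5 at 1,000 ng/mL suggests protection, but that threshold is too weakly supported to exclude anything.

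5. I will pilot each serum in mice, since our mouse-serum volume will not carry over and I may need several times more.

6. I will schedule serum on day −1, sublethal challenge on day 0, and treatment on day 1. Each donor's set gets all ten candidates, a nonbinding Fc-silenced antibody, and a known protector. Another group gets nonimmune human serum.

7. I will confirm that the nonimmune and known-protector groups survive and that the nonbinding groups reach humane endpoints. If the culture ratios disagree with survival, I will recalibrate the threshold.

8. I will choose from candidates that protect across human donors, using the old records only to help rank them.

Friday's memo will also explain that the evidence for this approach is sparse. Human serum may just be easier to overcome, neither model has been validated against patient outcomes, and passive transfer resembles infant disease more than secondary infection.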